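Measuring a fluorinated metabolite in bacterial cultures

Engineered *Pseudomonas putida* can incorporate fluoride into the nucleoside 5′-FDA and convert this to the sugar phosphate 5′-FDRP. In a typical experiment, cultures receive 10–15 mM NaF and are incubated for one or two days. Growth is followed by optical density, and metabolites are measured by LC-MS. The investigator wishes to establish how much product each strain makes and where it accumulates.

The signal in a cell extract reflects only what was made, retained, and recovered. Retention is easily taken for granted, because charged molecules diffuse poorly through an intact bilayer. Fluoride, however, can damage membranes in part of a population while the culture grows normally, and released product builds up over time. Expect most 5′-FDRP in the medium and very little in the cells.

1. Make the supernatant the principal sample, and prepare submicromolar standards in medium. Collect supernatant and cells before fluoride addition and at about 2, 24, and 48 hours.

2. Locate each metabolite independently. The uncharged 5′-FDA need not follow its product, and may appear only in traces outside producing cells.

3. Save the pellet wash, and spike parallel pellets before extraction to determine recovery. Losses during washing, hot ethanol treatment, and drying would otherwise inflate the extracellular share.

4. Compute each amount as concentration × volume ÷ recovery, on a common culture volume. With M, W, and P denoting medium, wash, and pellet, the extracellular share is M/(M + W + P). When P is below the quantification limit, insert that limit and report a lower bound. Compare strains by dividing the total by cell dry weight.

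5. At about 24 hours, stain producing and nonproducing strains with propidium iodide after growth with NaF, equimolar NaCl, or no added salt. Normalize fluorescence to cell density. Increased staining with NaF alone implicates fluoride rather than salt stress or the pathway.

6. Determine the extracellular share of a cytoplasmic marker. A share similar to the product's suggests lysis. A much larger share for the product suggests export, leakage of small molecules, or product breakdown inside cells.

The evidence is confined to one host and one product, and establishes neither an exact ratio nor the exit route. Measure the distribution afresh for other sugar phosphates, brief incubations, or cultures without fluoride.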